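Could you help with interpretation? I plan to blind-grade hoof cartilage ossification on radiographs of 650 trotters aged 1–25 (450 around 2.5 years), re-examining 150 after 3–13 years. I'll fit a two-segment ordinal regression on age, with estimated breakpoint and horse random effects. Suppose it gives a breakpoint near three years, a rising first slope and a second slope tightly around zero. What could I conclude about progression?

Let's ask what a segmented regression needs. It works best on a response that is free to keep changing, with observations on both sides of the bend. We have about 450 horses near 2.5 years, another 200 across the remaining ages, and 150 repeat examinations spanning years. That gives us real information about adulthood, including change within individuals.

Could the model have invented the plateau? We asked for two segments, but we did not force the second to be flat. A steady rise would give two similar positive slopes, and substantial slowing growth would generally leave the second positive. A tight estimate around zero excludes those. A smooth curve that levels off early could give our result, but it has the same biological meaning. It only makes the exact breakpoint less literal, particularly with so many young horses at one age. A spline would show how sharp the bend is.

We also have grades in place of a continuous measurement, so growth within a grade is invisible. A ceiling would hide progression only if many horses already had the top grade, which is unlikely in ordinary trotters and readily seen in our data.

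We can therefore conclude that radiographic ossification increases in young horses and levels off at around three years, with little or no average grade progression afterwards in this population. We should report the breakpoint's interval and the grade changes in the 150 re-examined horses, since an average plateau still allows occasional individuals to progress.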